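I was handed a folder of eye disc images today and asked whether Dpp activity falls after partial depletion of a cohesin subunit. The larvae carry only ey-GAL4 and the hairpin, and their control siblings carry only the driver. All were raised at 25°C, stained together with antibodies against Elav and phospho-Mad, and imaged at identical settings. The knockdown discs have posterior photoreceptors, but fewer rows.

Could the readout have changed the phenotype? That would concern me if these larvae carried something like dpp-lacZ, which can leave controls normal yet push a weakened furrow into failure. I would then need knockdowns with and without it. But this signal comes from antibodies applied after fixation, so no reporter was present during development and there is nothing to cross out.

I'll proceed normally, measuring background-subtracted phospho-Mad across the furrow and comparing stage-matched siblings, with each larva as one replicate. The posterior photoreceptors tell me that initiation occurred.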